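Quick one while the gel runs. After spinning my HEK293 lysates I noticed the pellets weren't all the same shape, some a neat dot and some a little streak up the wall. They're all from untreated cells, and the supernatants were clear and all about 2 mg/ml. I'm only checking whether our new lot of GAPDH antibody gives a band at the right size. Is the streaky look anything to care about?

No, the streaks are nothing to worry about. In a fixed-angle rotor, debris hits the outer wall and slides down, and small differences in the tube surface or how sticky the debris is decide whether it ends up as a dot or a smear. Clear supernatants at matching concentrations tell you the lysis and spin were fine.

For the antibody check:

- Expect one strong band at about 36 to 37 kDa. GAPDH is abundant, so 5 to 10 µg, or 2.5 to 5 µl of your lysate, is plenty.
- Use the dilution on the new lot's datasheet and start with an exposure of a few seconds. If the band is blown out or has a hollow centre, dilute the antibodies further or load less.
- If you have some of the old lot and a duplicate lane, cut the membrane into strips and probe them side by side to see whether your usual dilution still holds.

Next time you spin, point the tube hinges outwards. The pellet will always be on the hinge side, so you can pipette from the opposite wall even when it's smeared.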